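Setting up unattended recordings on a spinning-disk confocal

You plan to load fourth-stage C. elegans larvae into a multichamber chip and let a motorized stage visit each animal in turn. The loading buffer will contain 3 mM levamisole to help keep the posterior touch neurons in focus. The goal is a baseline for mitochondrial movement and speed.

Leave levamisole out of the buffer and trap each worm under a flexible PDMS membrane, for example at 14 psi. A chip offers no protection from the drug, which about doubles the moving fraction in these neurons compared with the membrane alone. Will it also slow anterograde movement in a chip? Most likely it will, though the slowing on levamisole pads could come from the mount. Confirm that jitter stays below your movement threshold, then report moving over total per worm, with speeds listed separately. Run every chamber drug-free with the same pressure, axonal region and threshold.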